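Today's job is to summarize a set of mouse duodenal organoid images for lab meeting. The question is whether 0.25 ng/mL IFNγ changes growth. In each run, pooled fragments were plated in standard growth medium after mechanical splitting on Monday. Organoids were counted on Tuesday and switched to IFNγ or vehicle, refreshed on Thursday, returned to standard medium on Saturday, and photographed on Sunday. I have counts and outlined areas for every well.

Could anything make a tolerated dose look inhibitory here? That happens when IFNγ reaches fragments within minutes of mechanical disruption, while the injured tissue is vulnerable and can fail to establish. At this concentration, 90 minutes of recovery is enough to avoid it. These cultures were split on Monday and first dosed on Tuesday, so the concern doesn't apply. Tuesday to Saturday is also four days, short of the five at which I would expect stem cell loss.

I can therefore do the ordinary comparison with vehicle. For each well, I will divide Sunday's count by Tuesday's to describe survival, and take the median organoid area to describe growth. I will average replicate wells within each run, calculate the treated-to-vehicle ratio for both measures, and plot one point per independent run with a confidence interval for the overall effect.

Any consistent difference can be reported as the response of established organoids to four days of IFNγ. The images answer the question as they stand, so I will start on the figure.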